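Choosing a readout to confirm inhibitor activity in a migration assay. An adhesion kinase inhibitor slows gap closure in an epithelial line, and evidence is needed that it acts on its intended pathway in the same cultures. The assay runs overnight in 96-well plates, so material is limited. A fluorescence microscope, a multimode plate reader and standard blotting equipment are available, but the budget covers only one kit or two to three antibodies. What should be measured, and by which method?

Assuming the target is FAK, measure its autophosphorylation at Y397 relative to total FAK by western blot of pooled assay wells. This is more specific than downstream ERK or AKT, and band size helps confirm the signal's identity. Depending on the cells and conditions, a working FAK inhibitor can lower phospho-ERK, leave it unchanged or even raise it, so check the direction early and late in these cultures before reading anything into ERK.

- Buy rabbit anti-pY397 and mouse anti-total FAK, validated for the species. An optional third, paxillin pY118, reports downstream FAK/Src signalling.
- After the final image, lyse four to six wells per condition on ice, carrying the same 40 to 50 µL of RIPA with phosphatase and protease inhibitors between them.
- Load 5 to 10 µg on an 8% gel, block in BSA and check loading with Ponceau. Test the yield on spare wells first.
- Compare vehicle with three doses, at one hour in parallel wells and at the endpoint, to catch inhibition that fades.

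Y397 phosphorylation falling over the same doses that slow closure supports an on-target effect, although showing causation takes an unrelated inhibitor or a knockdown.

Immunofluorescence is better if wells cannot be pooled or the wound edge matters most. Co-stain pY397 and total FAK in imaging-grade plates and compare them within adhesions at fixed exposure. A phospho/total ELISA suits larger numbers of conditions, but spends the whole budget on a plate or two.

If the target is Src, use the same design with pY419 and total Src.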